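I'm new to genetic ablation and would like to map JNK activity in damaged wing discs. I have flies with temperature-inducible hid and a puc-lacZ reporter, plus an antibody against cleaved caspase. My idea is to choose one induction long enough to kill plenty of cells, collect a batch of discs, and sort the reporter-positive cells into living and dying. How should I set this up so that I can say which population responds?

Your images will be the end product of several timed events. Warming permits hid expression, Hid activates caspases, and JNK activity drives production of the reporter protein. Fixation captures only what is present at one moment, and the moment you choose changes the map.

At the end of a 6 h pulse, caspases are on and puc-lacZ is mostly unchanged. Allow 6 h of recovery and it is elevated in both living and dying cells. Give the same recovery after 16 h, and survivors are labeled while dying cells have much less. Choosing one induction for heavy killing would thus steer you toward believing that only survivors ever respond.

Make a short pulse with recovery the center of your design. With ptc-Gal4 and Gal80ts, a working recipe is to rear at 18 °C, warm to 30 °C for 6 h, and cool to 18 °C for 6 h before dissection. It may not be the optimum, and you will sacrifice some killing, but it shows the reporter in dying cells.

In parallel, collect discs on the longer schedule you have in mind and discs fixed with no recovery. Put larvae lacking hid through the same temperature changes so that you know the background. Don't read the unrecovered sample as showing that JNK is off, since the lag could lie either in the pathway or in reporter accumulation.

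Next, stain for the reporter and cleaved caspase, using GFP as a separate marker of the driver domain, and score living and dying cells separately. You will find the labeled survivors inside that domain. Because Hid was expressed there, they are no proof of a message from their dying neighbors.

Finally, compare the maps. Where the short and long schedules agree, stay with yours and state the times your conclusion covers. Where they differ, collect a time course and give every map its own schedule.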